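A budding assay measures how coat proteins load cargo into transport vesicles. Its buffer is usually rich in acetate, which fits the same protein pocket as certain cargoes and a weakly binding drug. Acetate possibly crowds out both, making the drug seem less effective.

Chemists joining a sugar to an alcohol through phosphate usually work in pyridine. This solvent is so plentiful that it can attack a reactive sugar itself, wasting it as a salt. A bulkier relative hinders the attack. In both cases, abundance lets a supporting ingredient take part.

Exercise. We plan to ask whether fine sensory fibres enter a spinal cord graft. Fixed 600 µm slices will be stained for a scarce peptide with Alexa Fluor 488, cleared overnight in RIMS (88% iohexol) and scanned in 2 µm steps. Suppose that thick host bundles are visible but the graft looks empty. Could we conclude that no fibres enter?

Solution. No ingredient here is more abundant than iohexol, included only to match refractive index. Like acetate or pyridine, it can affect what it surrounds, here the dye. Faint fibres could vanish while bundles remain, so the conclusion is unsafe.

Iohexol dims xanthene dyes such as Alexa Fluor 488, increasingly with concentration, by an unknown mechanism. Simple dilution would sacrifice the index, so other solutes must restore it. Use OPTIClear: 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v), at pH 7–8, for six hours at 37 °C. Some dimming remains, so confirm that single host fibres are detectable at the same depth before calling the graft empty.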